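A brainstem cannula and a plain vehicle infusion can almost stop a narcoleptic mouse's sudden behavioural arrests, possibly through stress. A drug meant to suppress them then has hardly anything left to suppress. What I take from this reading is that a control can produce the very change being sought, and so conceal it.

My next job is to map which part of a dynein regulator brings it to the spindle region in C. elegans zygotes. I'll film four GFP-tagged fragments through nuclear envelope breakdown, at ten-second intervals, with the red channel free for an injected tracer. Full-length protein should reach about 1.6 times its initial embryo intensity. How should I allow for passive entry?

Every fragment will be judged against one supposedly inactive reference. If that moves as a working fragment does, the difference shrinks. The tracer is my vehicle infusion, although it would inflate a denominator rather than exhaust the events. A hypothetical 1.5-fold tracer enrichment would reduce 1.6 to about 1.07, and I'd discard a functional fragment.

The mice can't tell me which tracer misbehaves. That is a particular fact, thinly documented and unexplained: dextran collects in this region after breakdown, across sizes, while polyethylene glycol (PEG) doesn't. I'll inject nonreactive rhodamine-PEG into the gonad, trying 20–40 kDa, and wait at least three hours. Before scoring fragments, I'll check that it stays outside intact pronuclei and then settles near cytoplasmic intensity.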